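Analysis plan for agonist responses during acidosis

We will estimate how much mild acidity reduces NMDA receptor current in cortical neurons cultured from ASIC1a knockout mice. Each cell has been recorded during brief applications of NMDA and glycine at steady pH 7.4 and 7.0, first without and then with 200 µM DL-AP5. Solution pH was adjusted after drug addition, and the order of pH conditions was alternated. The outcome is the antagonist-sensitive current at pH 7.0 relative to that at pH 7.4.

The natural first choice is to subtract each trace in DL-AP5 from its matching trace without antagonist, and we will do so. Near pH 7.0, L-AP5 and NMDA can potentiate ASIC1a, which would call for pure D-AP5 and an ASIC control in cells expressing that channel. These neurons lack ASIC1a, so the racemate is suitable. We will check that the block is essentially complete, divide each cell's difference current at pH 7.0 by that at 7.4, and report the mean ratio with a confidence interval accounting for culture preparation.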